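Faint interferon staining is easily taken to mean that a monkey's blood cells barely responded to a stimulus. They may instead have responded briskly and released the protein before the reagent that holds it inside them was added.

Water from an antibiotic-treated fish tank can mislead too. Soon after dosing stops, its bacteria may look much like those of untreated tanks, possibly because water exchange has carried off drugs and suspended cells. The mechanisms differ, but both samples arrive after the signal has waned.

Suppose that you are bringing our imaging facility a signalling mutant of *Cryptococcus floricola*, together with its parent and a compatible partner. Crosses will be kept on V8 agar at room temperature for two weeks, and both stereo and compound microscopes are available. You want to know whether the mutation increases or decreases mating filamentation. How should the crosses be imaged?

Your incubation may far outlast the response you care about, leaving time for strains to converge or swap places. Mixing starts the clock, as stimulation or dosing does above, and a final photograph would be your late sample. It could make an unusually responsive mutant look defective.

This can happen in *C. neoformans*, where loss of a repressor can give filaments by 8 hours but a thinner spot fringe later. The cause is unproven and other laboratories' findings are mixed, so please check it in your species. Position matters as well as timing, because in that fungus the interior can retain an advantage that the edges lose.

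Bring diluted, count-matched crosses spread on V8-coated slides, plus ordinary spots for comparison. Book the compound microscope at 100–200×, trying 8, 18 and 44 hours and shifting these until the first session shows few or no wild-type filaments. Decide direction from onset and filaments per microcolony in the sparse interior.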